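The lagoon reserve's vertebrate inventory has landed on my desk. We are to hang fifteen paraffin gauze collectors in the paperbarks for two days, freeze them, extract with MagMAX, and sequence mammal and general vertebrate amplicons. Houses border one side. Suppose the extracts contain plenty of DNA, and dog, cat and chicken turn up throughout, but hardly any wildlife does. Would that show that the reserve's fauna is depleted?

I would be trusting a clingy surface to hand over everything it caught. But trapping and recovery are separate steps, and a material that favours the first may work against the second. When recovery is poor, weak signals tend to go first, while strong ones survive and make the method look healthy.

The strong signals here are the neighbours' pets and poultry, which an inferior workflow can detect perfectly well. The weak ones are the wild animals I care about. Paraffin may obstruct extraction or PCR, though that hasn't been demonstrated, and MagMAX is among the poorer kits for this job. Plentiful DNA is no comfort either, as concentration doesn't predict richness. I could end up calling a healthy reserve depleted, so that result wouldn't support the claim.

The better starting point is an uncoated collector with the right kit. Dry sterile cotton and DNeasy Blood & Tissue should give something like twice the taxa of even the best paraffin workflow. That estimate is tentative and includes differences in size and mount, and swapping the gauze alone would forfeit most of the gain. Going stickier, with plate seals, brings off-target bands that resist troubleshooting.

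I'll order 7.5 cm cotton squares and steel rings, lyse each square whole for an hour with no bead beating, and elute twice with 50 µL, waiting five minutes before the first spin. I'll tally wildlife apart from domestic animals, and add collectors for as long as the wild curve climbs.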